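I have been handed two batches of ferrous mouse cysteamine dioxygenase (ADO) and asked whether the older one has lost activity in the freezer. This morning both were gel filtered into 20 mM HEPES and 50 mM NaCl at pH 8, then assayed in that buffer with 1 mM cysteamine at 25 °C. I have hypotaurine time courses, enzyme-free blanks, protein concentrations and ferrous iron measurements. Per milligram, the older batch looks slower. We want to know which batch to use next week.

Before I blame storage, could the reaction mixtures differ? With mouse ADO, I would worry about glycerol. At high concentrations it activates cysteamine oxidation, apparently by helping the substrate bind the ferrous iron through both its thiolate and its amine. Around 55%, it raises kcat/KM roughly sevenfold, although a few percent does little. If one assay had received a large volume of a glycerol freezer stock, that batch could look better for reasons unrelated to its condition, and I would need to match the glycerol and repeat.

Both of these batches went through gel filtration into the same HEPES and salt, however. Any glycerol from storage is gone, and the assay adds none. The ordinary comparison is valid.

I will fit the early linear part of each time course, subtract the blank and divide by the protein concentration. I will also divide by ferrous enzyme concentration, to see whether lost or oxidized iron explains the gap. If the difference exceeds the replicate scatter, we will use the newer batch.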